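Dear colleague,

A microscopist would naturally assume that a rising correlation between two labels means that the proteins are coming together. At super-resolution, however, a scarce protein appears as erratic specks, which probably drag the correlation down. Greater abundance alone might raise it.

A cell biologist might likewise read late passage of nanoparticles through a lung culture as sluggish transport. Yet some cultures lie beneath much deeper fluid, which possibly holds the particles up. Each number answers partly to a property of the sample that wasn't in question. Now to your plan.

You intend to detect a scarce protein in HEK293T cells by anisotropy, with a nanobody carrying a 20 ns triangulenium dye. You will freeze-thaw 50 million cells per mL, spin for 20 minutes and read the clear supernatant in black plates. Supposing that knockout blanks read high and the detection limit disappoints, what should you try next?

Your signal also has an uninvited contributor, since it reports all slowing of the probe, and whatever supplies extra drag will resemble target. Where the microscopist has abundance and the biologist has fluid depth, you have the cells' nucleic acids. They probably act by raising viscosity, though they may also bind the dye. Either would narrow your window and could make you abandon a workable assay.

DNA and RNA stay dissolved through a hard spin, so attack them before changing filters or accepting that limit. Subtracting the blank won't recover the lost range. Lyse with 5 mM MgCl2 and EDTA-free inhibitors, give a Benzonase-type nuclease 90 minutes at 37 °C, and then spin. Compare with lysate incubated without enzyme, and raise the dose until the background stops falling. Check by immunoblot that your protein remains intact and soluble, and recalculate the limit from digested blanks.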